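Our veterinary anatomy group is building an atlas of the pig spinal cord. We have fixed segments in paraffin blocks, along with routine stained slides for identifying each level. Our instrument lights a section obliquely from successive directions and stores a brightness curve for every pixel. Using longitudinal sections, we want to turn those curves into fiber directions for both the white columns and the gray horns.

Each curve arises because refractive index boundaries scatter light mainly perpendicular to a fiber. This produces opposing peaks at φ₁ and φ₂, so orientation equals (φ₁ + φ₂)/2, modulo 180°.

The calculation requires peaks taller than the noise. Paraffin probably strengthens those boundaries, whereas routine dewaxing leaves adequate peaks chiefly in white matter, and staining restores gray matter incompletely. It follows that you should cut new sections and image them unstained, still embedded, with exposure adjusted to their brightness.

This advantage is only lightly documented, so compare the horns before and after dewaxing one slide.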